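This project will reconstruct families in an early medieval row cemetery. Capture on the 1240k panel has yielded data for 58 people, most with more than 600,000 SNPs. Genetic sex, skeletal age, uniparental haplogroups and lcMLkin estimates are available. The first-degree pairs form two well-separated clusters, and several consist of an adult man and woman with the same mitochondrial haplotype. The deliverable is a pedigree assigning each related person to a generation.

All first-degree calls will remain provisional until examined along the chromosomes, whether or not the pedigree shows a conflict. Despite good coverage, lcMLkin can inflate k0, the proportion without identity by descent, and cluster a mother and son with siblings. The frequency of this error is unknown.

Genomes above roughly 500,000 SNPs will be individually imputed with GLIMPSE and analysed with ancIBD. Segments exceeding 12 cM will be plotted by number and summed length. Near-complete sharing in few segments will indicate parenthood, and more fragmented sharing of about three quarters will indicate siblings.

Pseudo-haploid mismatch will also be profiled against the unrelated mean, b. Windows will grow from 1 Mb until their standard error is well under 0.25b. Parenthood predicts a constant 0.75b, whereas siblings should also show extended tracts at 0.5b and b. Securely identified pairs of comparable coverage will serve as controls.

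Concordant checks will override lcMLkin, and discordant or sparse results will leave the type unresolved. Other relatives will determine who is the parent where possible. The completed pedigree will be reviewed against all pairwise sharing and runs of homozygosity.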